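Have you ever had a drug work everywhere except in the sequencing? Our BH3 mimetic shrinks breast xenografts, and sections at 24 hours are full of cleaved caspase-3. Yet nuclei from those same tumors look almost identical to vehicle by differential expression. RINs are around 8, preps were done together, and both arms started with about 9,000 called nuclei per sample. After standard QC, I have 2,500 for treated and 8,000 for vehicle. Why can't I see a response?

Your QC has probably removed the responding cells. You lost about 72% of treated nuclei against 11% of vehicle, so you are mostly comparing survivors with controls. Apoptosis degrades mRNA and can leave mitochondrial material stuck to nuclei, tripping both standard filters even when bulk RIN looks good. Your caspase-3 staining shows that cells were dying before isolation, so the usual 5% mitochondrial cutoff is a poor test of prep quality here.

Tabulate which filter removed each nucleus, then recluster both arms with a provisional mitochondrial ceiling of about 50% and a floor of about 200 genes. Separate human from mouse first, since surviving stroma could dilute the comparison. Look for treated-enriched clusters with tumor markers and substantial intronic reads, which distinguish damaged nuclei from debris. Subcluster any high-mitochondrial group, since it can mix the two. Keep the identifiable nuclei, correct for ambient RNA, and compare both their abundance and pseudobulk expression, using tumors as replicates. Run the comparison with and without the rescued nuclei.

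There may also be little transcriptional response to find. BH3 mimetics act on existing proteins, and caspase cleavage is invisible to RNA sequencing, so apoptosis genes needn't rise. If the rescued nuclei are simply depleted of RNA, that is the likely explanation. Check whether the fraction lost tracks cleaved caspase-3 across tumors, and report that loss as a result.

Next time, collect at about two to six hours to catch cells before they disintegrate, and after several days if you want survivor adaptation. Keep cleaved caspase-3 or cleaved PARP as your measure of killing.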